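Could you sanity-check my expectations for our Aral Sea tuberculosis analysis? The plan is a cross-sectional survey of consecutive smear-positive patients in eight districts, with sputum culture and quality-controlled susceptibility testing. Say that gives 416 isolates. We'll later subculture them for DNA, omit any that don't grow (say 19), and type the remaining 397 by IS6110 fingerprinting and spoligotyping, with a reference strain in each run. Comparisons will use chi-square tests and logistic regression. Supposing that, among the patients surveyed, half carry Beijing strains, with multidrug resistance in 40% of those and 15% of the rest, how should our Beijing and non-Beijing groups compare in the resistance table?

Fingerprinting with IS6110 needs plenty of DNA, hence the subculture, and resistant strains can grow poorly, so I wonder whether the losses could skew things. But 19 of 416 is under 5%. You'd start with about 83 multidrug-resistant isolates among 208 Beijing, and 31 among 208 others. Even if every failure were a resistant Beijing isolate, that leaves 64 of 189, or 34%, against 15%. The comparison comfortably survives that.

So your table should show about 40% multidrug resistance in the Beijing group and 15% in the rest, roughly 79 of 198 versus 30 of 199. That gives an unadjusted odds ratio near 3.8, with a chi-square p value well below 0.001.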